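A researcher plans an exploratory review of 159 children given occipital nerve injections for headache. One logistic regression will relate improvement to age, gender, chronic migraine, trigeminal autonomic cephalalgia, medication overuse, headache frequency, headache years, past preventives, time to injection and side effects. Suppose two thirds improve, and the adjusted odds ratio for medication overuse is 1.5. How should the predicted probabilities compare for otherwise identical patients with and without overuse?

Logistic regression adds effects on the log-odds scale, so with the other predictors fixed, overuse multiplies the odds of improvement by 1.5. Overuse probably correlates with headache frequency and chronic migraine, which could make this estimate less precise. However, adjusting for that overlap is the model's purpose, and it would take near duplication of predictors to make the fit break down. The correlation does not alter how the fitted odds ratio converts to probabilities.

The patient with overuse therefore has the higher predicted probability. If the patient without overuse has a typical probability of 67%, odds of 2 become 3, giving 75%, about eight percentage points higher. A baseline of 50% would become 60%, and 80% would become 86%.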